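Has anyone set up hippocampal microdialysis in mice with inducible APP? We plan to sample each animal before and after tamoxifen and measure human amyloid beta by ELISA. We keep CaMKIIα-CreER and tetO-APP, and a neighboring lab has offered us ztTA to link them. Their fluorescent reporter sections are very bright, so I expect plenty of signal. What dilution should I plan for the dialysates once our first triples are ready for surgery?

You may have no human amyloid beta to dilute. Bright reporter sections and a strong promoter do not ensure that ztTA works in your cross, and with neuronal CreER and tetO-APP it can be completely silent. Obtain ROSA-LNL-tTA instead, which should roughly double or triple total APP. Support for that preference is narrow, so check whichever combination you breed before implanting probes. Blot hippocampus from about four induced triples with 6E10, alongside untreated triples, genotype controls and a positive lysate. Once human APP is confirmed, determine the dilution from pilot dialysates.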